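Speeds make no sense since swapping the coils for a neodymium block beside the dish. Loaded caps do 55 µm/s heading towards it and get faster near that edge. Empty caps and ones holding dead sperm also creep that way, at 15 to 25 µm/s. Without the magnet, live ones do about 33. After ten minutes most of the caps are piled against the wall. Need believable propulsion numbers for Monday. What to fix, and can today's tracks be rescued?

The block's field gradient is pulling the caps, increasingly so as they approach it. Your coils gave a nearly uniform field, which mainly aligned them. Subtracting 15 to 25 from 55 leaves 30 to 40 µm/s, consistent with your 33 without the magnet.

The best fix is to put the coils back at a few millitesla. Otherwise, centre the dish between two matching magnets, with opposite poles facing, firmly fixed and well apart. With only one block, move it away until it just steers, because the gradient falls faster than the field. In each case, use a fresh sample and check that caps holding dead sperm turn but drift no more than 1 to 2 µm/s.

Today's tracks are probably usable as corrected estimates, provided the magnet stayed put:

1. Discard tracks near the wall, chained caps and anything recorded after crowding began.
2. Map drift velocity against position using caps with dead sperm, whose drag is the closest match. Exclude stuck ones, and use empty caps only as a cross-check.
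3. Subtract the local drift vector from each live track segment, then calculate speed. A single average won't do because the pull varies across the dish.
4. Plot corrected speed against distance from the magnet. It should be roughly flat. If it still rises, keep only the distant region where it levels off.
5. Average per swimmer, and include the scatter in passive drift in your uncertainty, since magnetic coating and surface friction vary between caps.

Check nonmagnetic debris in the same videos too. If it moves, you also have flow, so seal the next chamber.

For Monday, lead with the 33 µm/s, labelled as field-free speed, with its spread and sample size, and show the corrected values separately. Steered speed may differ even without pulling: a static 5 to 10 mT field can make capped bull sperm swim faster, probably because restraining the head's wobble changes the tail's waveform. If you can fit in one more run, check this by recording the same 20 to 30 swimmers at 37 °C with the coils off and on. A reversible gain while caps with dead sperm stay put counts as real propulsion.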